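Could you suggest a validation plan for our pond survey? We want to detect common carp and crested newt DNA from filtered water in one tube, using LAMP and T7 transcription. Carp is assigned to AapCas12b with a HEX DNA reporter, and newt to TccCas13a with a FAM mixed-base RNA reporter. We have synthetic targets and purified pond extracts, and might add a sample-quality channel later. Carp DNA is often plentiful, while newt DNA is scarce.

Begin by putting abundant synthetic carp target, with no newt target, into your full mixture and watching FAM. Activated AapCas12b can cut mixed-base RNA, so carp ponds could acquire false newt records. Field blanks will not warn you, since they never activate it. Reports on this enzyme pair conflict, so let your own result guide the rest.

1. Alongside that run, challenge every reporter with every activated enzyme at your assay temperature, each with a no-target partner. Use roughly 100 nM Cas12b and guide, plentiful target and 1 µM reporter in amplification buffer. If you see no crosstalk, TccCas13a can keep reporting newt.

2. If carp lights FAM, switch newt to HheCas13a with poly(U), which AapCas12b spares, and give carp a poly(T) reporter. Screen primers and guides to confirm that HheCas13a works in one pot, as it can fail there. Neither BrCas12b nor its engineered variant solves the problem, because both cut RNA.

3. Where carp lights the mixed-base reporter, use TccCas13a only for your quality channel. A general vertebrate marker would suit, provided you accept carp DNA as proof of a valid sample. Treat three dark channels as invalid. Reduce the poly(U) concentration if TccCas13a leaks into that channel.

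4. Try one hour at 56 °C with each enzyme–guide complex at 80 nM and DNA reporter at 4 µM. Where included, use poly(U) at 1 µM and mixed-base reporter at 2 µM.

5. Test a blank, the individual targets and all combinations. Subtract the blank, then scale each channel to its highest corrected value. Heavy carp input must leave newt at baseline. Replace the reporter if a stray signal depends on active Cas12b and remains without Cas13a.

The three-channel layout has only limited support, from clean DNA. Validate scarce newt against excess carp, test crude extracts separately, and repeat the reporter screen for any new buffer, temperature or Cas12.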